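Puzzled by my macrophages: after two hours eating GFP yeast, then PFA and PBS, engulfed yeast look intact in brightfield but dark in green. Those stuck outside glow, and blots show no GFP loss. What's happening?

Most likely the phagosome has made the GFP non-fluorescent without digesting it. Blots detect dark GFP perfectly well, and yeast walls look intact long after the cell dies.

1. Acid is the main suspect. GFP dims below about pH 6, and phagosomes reach about 5. Fixation and PBS alone may not neutralise them, so the GFP could still just be quenched. Permeabilise a fixed sample with 0.1% Triton and reimage with the same settings after 30 minutes in pH 8 buffer. If it brightens, just permeabilise and mount that way. Acid-denatured GFP may stay dark.
2. Oxidants may have damaged the chromophore, particularly in activated macrophages. This won't reverse at pH 8, but should lessen with 10 µM DPI during uptake.
3. Digestion could be hidden on the blot by GFP from outside yeast. Wash those off thoroughly, and look for a free GFP band if yours is a fusion.

If permeabilising at pH 8 does nothing, repeat with 100 nM bafilomycin added 30 minutes before feeding, alongside DPI, vehicle and a 15 minute time point. Rescue by bafilomycin points to acid or acid-dependent proteolysis.

Anti-GFP staining can reveal the dark protein, though you'll need to open the walls with zymolyase. If you simply want to count uptake, prelabel the yeast with Alexa Fluor 647 NHS ester, which survives phagosomes, and mark outside yeast with calcofluor white before permeabilising.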